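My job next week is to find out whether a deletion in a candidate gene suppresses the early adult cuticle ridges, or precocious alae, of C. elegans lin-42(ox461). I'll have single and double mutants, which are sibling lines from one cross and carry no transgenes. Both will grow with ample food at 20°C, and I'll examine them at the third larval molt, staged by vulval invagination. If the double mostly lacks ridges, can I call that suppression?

The natural first move is to score both lines by differential interference contrast and compare the fractions with alae. That reading goes wrong in ox461 when certain skin reporters are present: scm::gfp (wIs51) leaves almost no animals with early ridges, and mlt-10::gfp (mgIs49) leaves roughly one in four. My lines have no transgenes, so there is no reporter to take the ridges away. I'll run the comparison as planned, and if the single mutant has alae while the double mostly lacks them, I'll report suppression.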